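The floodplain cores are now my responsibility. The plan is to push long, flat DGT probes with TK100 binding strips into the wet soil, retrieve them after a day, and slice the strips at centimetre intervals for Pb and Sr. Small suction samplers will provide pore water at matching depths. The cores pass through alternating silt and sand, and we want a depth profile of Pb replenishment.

Putting TK100 in a long probe does not stop it releasing protons. These probably mobilize sorbed Pb, raising uptake to roughly three to ten times what Chelex would collect. A sand band with little buffering could then appear as a false peak in replenishment. I need a Chelex probe in each core, sliced at the same intervals. At every depth, I will divide its DGT concentration by pore water Pb and plot that ratio as the resupply profile. The TK100 slices will provide Sr and any isotope ratios.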